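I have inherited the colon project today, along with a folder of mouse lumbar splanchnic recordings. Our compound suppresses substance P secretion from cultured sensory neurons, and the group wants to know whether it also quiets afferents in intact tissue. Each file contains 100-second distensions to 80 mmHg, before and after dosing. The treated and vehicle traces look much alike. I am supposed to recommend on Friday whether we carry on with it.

These traces arise when stretch drives the endings directly, probably ending before much substance P is released. With no detectable peptide contribution to remove, even a good inhibitor would resemble vehicle. I cannot reject ours yet.

I need a long, strong distension, in which roughly a third of the response depends on the peptide. With atropine and nifedipine at 10 µM each, I will record two stable references to 40 mmHg at 1 mL/h, kept mild to limit early release. Separate colons will then receive compound, vehicle or 10 µM aprepitant, continuing through one ramp at that rate to 120 mmHg. Pilots must confirm that this takes about 10 minutes.

I will calculate 100 × (firing − resting firing) / (peak increase in the second reference), compare curves and areas, and check that compliance is unchanged.

The evidence for this approach is thin, and pressure may matter as well as duration. Aprepitant, an NK1 antagonist, is my check. Unless it lowers firing, another null result will tell me nothing.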